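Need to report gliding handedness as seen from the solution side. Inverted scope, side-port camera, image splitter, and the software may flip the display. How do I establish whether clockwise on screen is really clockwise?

Image something of known handedness through the whole system, which is safer than counting mirrors. Write a tiny F on a coverslip with permanent marker and place it on the stage ink side up, so that it reads normally as you look down on it. With motors on the chamber floor, that is exactly the view from the solution side.

Record it in transmitted light through the same port, splitter and acquisition settings, then open the saved file in your analysis software. A low-power objective is fine if the letter doesn't fit, since changing objectives doesn't change handedness.

If the F reads normally or is merely rotated, clockwise on screen is clockwise from the solution side. If it is mirrored, reverse your assignments or flip the movies once. Make no further correction for viewing from below, because the test already includes it.

Check each splitter channel separately, as one may be mirrored, and compare the live display with the saved file. Also confirm that you filmed the chamber floor, since filaments on the ceiling appear to turn the opposite way.

If you calculate turning angles, image y coordinates usually increase downwards, which reverses the usual sign, so run a hand-drawn clockwise track through your script. Keep the F image with your data and state the viewing side in your methods.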